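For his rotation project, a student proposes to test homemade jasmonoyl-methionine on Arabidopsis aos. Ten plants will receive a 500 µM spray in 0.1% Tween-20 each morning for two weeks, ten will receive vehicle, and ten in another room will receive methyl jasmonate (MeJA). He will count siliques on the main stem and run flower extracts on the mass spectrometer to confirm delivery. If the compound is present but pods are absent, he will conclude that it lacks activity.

The proposal needs ten more plants, sprayed each morning for the same two weeks with 500 µM JA-Ile in 0.1% Tween-20. JA-Ile is the established active hormone, and these plants will show whether his procedure can register an active conjugate at all.

He should be prepared for them to stay sterile. Homemade JA-Ile sprayed at that concentration essentially fails to rescue aos, while MeJA sprays succeed reliably. A good crop of pods in the other room would therefore give him no grounds for judging the methionine conjugate.

The mass spectrometry does not close this gap. Flowers sprayed with JA-Ile contain both the compound and its metabolites, so his criterion would classify the hormone itself as inactive. It is possible that conjugates miss the anthers within closed buds during the responsive period, and a whole-flower extract has no way of showing that.

I recommend approval with the added group and a rewritten conclusion: absence of pods will be recorded as inconclusive unless identically sprayed JA-Ile restores fertility reproducibly.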